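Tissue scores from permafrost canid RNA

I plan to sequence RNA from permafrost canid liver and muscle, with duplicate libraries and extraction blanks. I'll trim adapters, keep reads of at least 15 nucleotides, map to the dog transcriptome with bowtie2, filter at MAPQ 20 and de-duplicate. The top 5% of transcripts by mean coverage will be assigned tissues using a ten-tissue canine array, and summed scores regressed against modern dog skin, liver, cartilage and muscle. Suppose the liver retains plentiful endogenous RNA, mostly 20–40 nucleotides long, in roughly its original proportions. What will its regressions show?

Tissue identity here depends on which transcripts are most abundant, and fragmentation largely preserves that ranking if the original proportions survive.

Could the shortest reads land on the wrong transcripts and distort it? There are about a billion possible 15-base sequences, against roughly tens of millions of transcriptome positions, so some chance matches will occur at that length. At 20 bases there are about a trillion possibilities, making chance matches rare, and most of your reads are at least that long. MAPQ 20 also removes most ambiguous placements. To create a false signature, the remaining errors would have to pile up on one tissue's genes and rival plentiful genuine reads. Scattered errors will barely affect scores summed over the top 5% of transcripts.

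That set should therefore be rich in liver transcripts such as albumin, apolipoproteins and fibrinogen, giving a high liver score in both libraries. The ancient liver will show a clear positive regression against modern dog liver, with much weaker or no fit to skin, cartilage and muscle.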